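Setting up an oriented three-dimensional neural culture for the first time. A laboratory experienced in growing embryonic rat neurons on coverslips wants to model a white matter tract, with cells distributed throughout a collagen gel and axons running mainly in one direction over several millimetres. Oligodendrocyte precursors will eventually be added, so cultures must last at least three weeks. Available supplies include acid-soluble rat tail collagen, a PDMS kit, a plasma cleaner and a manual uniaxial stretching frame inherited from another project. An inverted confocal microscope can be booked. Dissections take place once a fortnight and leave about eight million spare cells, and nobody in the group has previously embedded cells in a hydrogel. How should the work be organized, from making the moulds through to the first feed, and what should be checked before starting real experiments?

I would cast the gel in a prestretched PDMS well and release it while still partly liquid, which aligns fibrils perpendicular to the stretch axis. Releasing a set gel buckles the fibrils and can kill most neurons within three days, even freshly dissociated, rounded ones. Spend the first fortnight practising without cells to find the earliest release that aligns well, and use the next dissection as a survival pilot.

1. Cast 10:1 PDMS wells about 5 by 10 mm, with 150 µm floors and thick clamping tabs. Put the long side across the stretch axis.
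2. Plasma treat, coat overnight with 2 mg/ml dopamine in 10 mM Tris at pH 8.5 to anchor the gel, then sterilize with ethanol and rinse thoroughly.
3. On dissection day, mount the wells and stretch by about 40%.
4. On ice, mix collagen with a tenth volume of 10x medium and neutralize to pH 7.4, using the NaOH volume established in practice. Add cells last, aiming for 2.5 mg/ml collagen and 4 million cells/ml. Your spare cells make 2 ml, so frame capacity will probably be the limit.
5. Pipette about 35 µl per well, including unstretched controls. Release as short fibrils first appear, after about five minutes at room temperature, depending on your collagen.
6. Warm immediately to 37°C in a humid box so cells have little time to sink. Allow 30 minutes, then add warm Neurobasal with B-27 and GlutaMAX down the wall.
7. Change half the medium after two or three days, then twice weekly.

Before real experiments, check fibril alignment by confocal reflectance at several depths, cell distribution in z-stacks, and viability against unstretched controls on days 1, 3 and 7, aiming for roughly 70% or better. An early stain alone can miss delayed death. Confirm axon direction with beta-III tubulin, and keep some gels for three weeks to test attachment and alignment. Sister coverslips will distinguish a poor dissection from poor embedding. Test the intended co-culture medium on neurons alone too.

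If alignment is weak, adjust the timing, since stretching beyond about 30% adds little. Random fibrils suggest early release, and buckled ones late release. If gels keep detaching, cast them between mesh anchors with astrocytes, whose contraction aligns the collagen.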